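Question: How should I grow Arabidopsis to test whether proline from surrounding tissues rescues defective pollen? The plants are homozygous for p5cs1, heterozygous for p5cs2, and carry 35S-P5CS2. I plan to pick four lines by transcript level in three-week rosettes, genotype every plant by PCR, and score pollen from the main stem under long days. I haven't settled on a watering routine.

Best answer: Most people would worry about losing p5cs2 through segregation, but your genotyping covers that.

I would look at the interval between choosing the lines and using them. A source that is active early may have stopped by the time it is needed, and a treatment that was never delivered looks just like one that doesn't work.

In this background, 35S-P5CS can be strong in rosettes and then apparently go silent around flowering, leaving proline at the untransformed mutant's level. You could reject rescue without having supplied anything, and throwing out the silent lines might cost you all four.

Although avoiding stress seems sensible, mild salt can restore floral proline without evidently worsening the pollen defects. Water with 100 mM NaCl (5.84 g per liter) twice a week, from the onset of flowering to the end. Grow wild type, untransformed mutant and transgenics with and without it, since salt also induces native proline synthesis. Score flowers that developed during treatment, and lower the dose if wild-type pollen suffers.

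The mechanism is unknown and the evidence comes from one group, so assay at least three inflorescence samples per treatment and genotype. Trust a failed rescue only if proline in salted transgenics clearly exceeds that in salted mutants and approaches unstressed wild type.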